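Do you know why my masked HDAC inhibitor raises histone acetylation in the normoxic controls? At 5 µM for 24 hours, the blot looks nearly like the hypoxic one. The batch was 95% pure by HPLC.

My best bet is free inhibitor in the batch. At 5 µM, just 1% gives 50 nM, enough for a potent HDAC inhibitor to raise acetylation. Check your actual DMSO stock by LC-MS against a parent standard, since UV area percentages can mislead. If it's there, repurify, aiming below 0.1%, and freeze fresh aliquots away from light.

Next comes unmasking during the incubation. Measure parent at 0, 4 and 24 hours in complete medium at 37 °C, with and without normoxic cells, and include the cell extracts. Release without cells suggests chemical or serum instability, so try shorter exposure or less serum. Release only with cells suggests oxygen-insensitive metabolism, so try another line.

If no parent appears, the intact prodrug may be active. Test repurified material against isolated HDAC enzyme. Substantial inhibition there would call for a different mask or attachment point.

Your dose could also be hiding real selectivity, because the acetylation signal saturates. For the next blot, run 0.05, 0.15, 0.5, 1.5 and 5 µM for about 6 hours at both oxygen levels, alongside vehicle and a parent titration. That titration shows whether the contamination you measure explains the signal. Pre-equilibrate the hypoxic medium and plastic overnight so that residual oxygen doesn't eat into the shorter exposure.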